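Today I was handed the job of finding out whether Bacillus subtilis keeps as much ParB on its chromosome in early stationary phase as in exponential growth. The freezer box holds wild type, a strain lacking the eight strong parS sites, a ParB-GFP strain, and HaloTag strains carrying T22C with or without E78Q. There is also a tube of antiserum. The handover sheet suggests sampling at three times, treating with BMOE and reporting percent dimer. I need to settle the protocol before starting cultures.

What would percent dimer tell me? It counts gates that are shut when BMOE arrives, whereas I need protein on the chromosome, whatever its shape. With normal hydrolysis, T22C barely cross-links in cells even when all the sites are there and the foci are bright. Presumably gates reopen faster than they close. I would get three faint bands and might wrongly report that nothing changes.

The E78Q strain is tempting because I would have something to quantify. But it closes largely without parS, so its band overstates loading. It also has lower occupancy at parS and a wider spread, which alters the very thing I am asked about. Both HaloTag strains can stay frozen.

I will measure association directly.

1. I will sample wild type and the parS-deficient strain at all three times, from independent cultures, and fix with formaldehyde.
2. I will shear to similar fragment sizes, keep input and precipitate with the anti-ParB serum, avoiding any loss of enrichment from a tag.
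3. My primary result will be qPCR recovery, meaning IP DNA divided by dilution-corrected input DNA, at each parS site, its flanks and a distant locus. Input matters here because origin copy number changes with growth.
4. I will subtract the parS-deficient baseline for the matching time.
5. For totals, I will sequence with a spike-in and integrate background-subtracted signal over whole enriched regions. I must see the profiles before fixing the windows, since a shorter peak could just be a wider one. These numbers will be relative occupancies.
6. I will image ParB-GFP and divide fluorescence in foci by whole-cell fluorescence, after background correction, as an independent check.

If anyone later asks about the gate itself, I will first see whether cross-linking separates strains with and without the strong sites, using E279C to verify the chemistry.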